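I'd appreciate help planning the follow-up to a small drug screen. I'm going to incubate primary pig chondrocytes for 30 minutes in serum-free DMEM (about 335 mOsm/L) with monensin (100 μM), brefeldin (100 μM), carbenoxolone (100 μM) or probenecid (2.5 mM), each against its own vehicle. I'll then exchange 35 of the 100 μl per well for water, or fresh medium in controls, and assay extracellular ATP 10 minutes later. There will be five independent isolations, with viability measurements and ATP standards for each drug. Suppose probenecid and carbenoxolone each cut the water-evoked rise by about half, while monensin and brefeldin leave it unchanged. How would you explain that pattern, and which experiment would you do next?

The natural reading is that swelling releases a substantial share of the ATP through a membrane channel. Pannexin 1 is the leading candidate because both probenecid and carbenoxolone inhibit it. The lack of effect of monensin and brefeldin argues against a need for ongoing Golgi traffic, although a 30-minute treatment could leave already formed vesicles available.

Could the drugs have weakened the stimulus by adding solute? Your exchange takes the medium from about 335 to 218 mOsm/L, a fall of 117. Probenecid at 2.5 mM adds roughly 5 mOsm/L including its counterion, making the step about 340 to 221. The other drugs add a few tenths at most, and each vehicle is matched. Every well still undergoes a 35% dilution, so this cannot account for a halved response, especially as carbenoxolone does the same at a twenty-fifth of the concentration. Your viability measurements and drug-specific standards cover cell damage and luciferase interference.

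The channel interpretation holds, and the next job is to identify the channel. Carbenoxolone also blocks connexin hemichannels and volume-regulated anion channels, while probenecid inhibits several anion transporters. I would knock down PANX1 with two independent siRNAs alongside a non-targeting control, confirm protein loss, and repeat the challenge with vehicle, probenecid, carbenoxolone and both drugs together. Keep the time in culture short and matched, and use the isolation as your unit of replication.

If pannexin 1 carries the drug-sensitive component, efficient knockdown should reduce the rise by about half and leave the drugs with little further effect. If release and drug sensitivity both persist, test LRRC8A and connexin 43 next. If the two drugs together inhibit no more than either alone, that supports a shared target, with the remaining release probably using another route. For now, your best working explanation is channel-mediated release, with pannexin 1 probably contributing about half.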